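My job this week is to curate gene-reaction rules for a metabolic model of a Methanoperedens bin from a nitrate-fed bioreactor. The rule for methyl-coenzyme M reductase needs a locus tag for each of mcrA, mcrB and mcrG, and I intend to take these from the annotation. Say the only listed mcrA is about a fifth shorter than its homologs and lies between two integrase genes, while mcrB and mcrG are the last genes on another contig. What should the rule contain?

Joining those three tags with AND could make methane oxidation depend on the wrong gene. A short subunit away from its partners reminds me of ANME-1, where several bins list only a truncated, integrase-flanked mcrA yet carry an unannotated mcrA fragment beside mcrBG. The gene caller may pass over such a piece for running off the contig, or a length filter may discard it. I can't assume Methanoperedens shares that arrangement, but the signs justify looking.

First I'll compare the listed gene with a full-length Methanoperedens mcrA and note whether its neighbors are XerC/XerD-type integrases.

Next I'll extract the raw DNA from mcrBG to the contig end and search it against that reference, by six-frame translation or nucleotide alignment. This step matters most. Another search of the predicted proteins would be useless, since an uncalled fragment isn't among them.

Then I'll align any fragment and the short gene to the reference and compare coordinates. If they cover some of the same positions and have different neighbors, I have evidence for two loci. One gene split by assembly should give complementary pieces at contig ends, which is hard to square with an integrase on each side.

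With two loci, my curation note will say that the bin likely has a full-length operon copy and a separate truncated copy. Related reactor strains sharing a bin might produce the same picture, though one ANME-1 species does carry both versions on a single scaffold. If there is too little DNA to judge, I'll enter the copy number as unresolved and request long reads or PCR across the gap before we rely on any gene-deletion predictions.

For now the reaction stays in the model with its alpha subunit unassigned. If the search supports two loci, I'll give the fragment its own identifier, join it to mcrB and mcrG with AND, and leave the short gene out of the rule.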